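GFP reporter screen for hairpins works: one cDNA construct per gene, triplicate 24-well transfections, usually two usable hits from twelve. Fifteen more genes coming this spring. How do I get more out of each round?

I'd shorten the reporter inserts first, then improve the designs and move to 96-well plates. cDNAs of around 1.5 kb or more can make good hairpins look mediocre, especially at sites far from GFP, so you may be discarding usable ones. Clone separate 400–650 bp fragments directly after the GFP stop, skipping regions without sites. The gain may vary by gene, so pilot this and the new plate format on a set you've already screened.

If you're free to change backbone, use miR-E with SplashRNA designs and test the top six per gene. If you're staying with U6 hairpins, take the best candidates from the Broad GPP portal, favouring any with published validation. Check each against your reporter insert and the isoforms your cells express.

For 96-well transfections, start with about 100 ng DNA per well, using roughly 80 ng hairpin, 10 ng matching reporter and 10 ng red normaliser. Make one master mix per fragment, reverse transfect with a multichannel, and read GFP/red at 48–72 hours on a cytometer with a plate loader. Duplicates are enough for a first pass. Give each fragment its own empty-vector, scrambled and anti-GFP controls, since baseline brightness differs. With six hairpins and two or three fragments per gene, all fifteen fit on four or five plates.

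Order oligos in plates and clone in parallel. For awkward cDNAs, a short synthetic fragment joining the target sites with some flanking sequence saves time, though it loses the native context. A pooled sensor screen only becomes worthwhile at many hundreds of hairpins.

Confirm each gene's best two or three against the endogenous transcript at your intended viral dose.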